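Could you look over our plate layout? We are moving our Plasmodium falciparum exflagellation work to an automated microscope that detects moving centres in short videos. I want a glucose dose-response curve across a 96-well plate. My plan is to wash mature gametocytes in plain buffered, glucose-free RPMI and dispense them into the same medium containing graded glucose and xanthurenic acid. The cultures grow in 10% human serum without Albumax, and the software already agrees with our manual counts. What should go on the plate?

Exflagellation becomes erratic without serum, even when glucose is plentiful. In plain RPMI, the top of your curve could therefore shift between plates however accurately the camera counts. Your culture's 10% serum is also unsuitable, because its roughly 500 µM glucose would saturate every well.

**Put about 0.1% human serum in every wash and test well.** It contributes only about 5 µM glucose, against a half-maximal requirement near 100 µM.

1. Start with a calibration plate covering 10%, 2%, 0.5%, 0.1% and no serum, each with and without 11.1 mM glucose. Repeat with at least three independent cultures. Select a level that consistently gives full activity with glucose and none without. The 0.1% starting point rests on limited work in one strain.
2. For the curve, hold serum at that level, using 10 µL per 10 mL for 0.1%. Space glucose doses from 0 to 0.1 g/L, and include reference wells with full glucose and 10% serum from the same culture.
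3. Give the cells three quick washes at 37°C in their matching media. Work in small, equally timed batches, because ATP drops substantially within about 20 minutes without glucose.
4. Trigger with 100 µM xanthurenic acid at room temperature, staggering additions so that each well is filmed at 20 minutes. Score moving centres only, as starved males still round up.
5. Include wells washed without glucose but given it at activation, to check for washing damage.
6. Normalise to the reference wells and fit a four-parameter curve. Estimate background as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction left after each of n washes. Confirm that this lies far below the rising part, especially if plate washing leaves large residual volumes.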